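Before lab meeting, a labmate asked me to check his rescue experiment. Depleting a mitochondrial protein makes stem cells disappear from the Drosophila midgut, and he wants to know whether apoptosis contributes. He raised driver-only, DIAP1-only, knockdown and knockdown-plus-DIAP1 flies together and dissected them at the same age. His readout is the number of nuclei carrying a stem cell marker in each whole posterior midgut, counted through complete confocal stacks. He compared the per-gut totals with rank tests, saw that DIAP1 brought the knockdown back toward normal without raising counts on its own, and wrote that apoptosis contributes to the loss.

His analysis is appropriate, and the sentence can stand.

DIAP1 rescues need extra care when the claim concerns how large the cells are or what shape they have. The inhibitor can make intestinal stem cells bigger even while their number stays the same, and bigger cells tend to have more convoluted borders. In that kind of experiment, enlargement must be judged against DIAP1 alone, and outlines must be compared at similar areas.

Here the measurement is a count of marked nuclei across an entire anatomical region. A stem cell contributes one nucleus however far its cytoplasm spreads, so enlargement does not enter the result. There is no reason to trace borders or sort the cells by size.

He should keep each gut as one observation and show all four genotypes. Knockdown against driver-only establishes the loss, and knockdown plus DIAP1 against knockdown establishes the rescue. The unchanged DIAP1-only counts argue against the transgene simply adding cells. His word "contributes" is well chosen, because it leaves room for other routes of loss. He can present it as it is.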